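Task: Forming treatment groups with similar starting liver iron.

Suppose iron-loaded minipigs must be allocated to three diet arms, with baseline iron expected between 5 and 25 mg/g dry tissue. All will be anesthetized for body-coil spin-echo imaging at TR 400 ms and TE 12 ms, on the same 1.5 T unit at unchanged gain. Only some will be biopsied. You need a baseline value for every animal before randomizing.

At this timing and below about 34 mg/g, minipig liver signal follows biopsy iron more closely by itself than after the conventional division by muscle. This is true of one 1.5 T setup at least. Expect division to cost a few hundredths of R² at TR 400 ms, a modest loss that you have no need to accept when scaling is stable.

Average a 10 × 10 mm patch of even, vessel-free liver in each pig. For biopsied animals, fit ln(iron) = a + b × liver mean, then calculate exp(a + b × liver mean) for all animals. Use a phantom to verify that the scale stays put across scanning days.

Before allocating, fit liver/paraspinal muscle too, and compare errors while holding out each pig in turn. Rank correlation over a wide iron range can miss the difference. Equal or smaller errors with the ratio, or day-to-day shifts common to both tissues, would justify using it.

Failing those signs, sort the pigs by their liver-only estimates and randomize each consecutive set of three across the arms.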